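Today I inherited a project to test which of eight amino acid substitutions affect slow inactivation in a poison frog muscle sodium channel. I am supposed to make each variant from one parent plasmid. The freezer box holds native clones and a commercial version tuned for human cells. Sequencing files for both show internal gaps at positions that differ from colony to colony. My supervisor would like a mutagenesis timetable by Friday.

Gaps like these probably appear as bacteria with rearranged plasmids outgrow those with intact ones. Standard optimization has not prevented that, and every variant would inherit the instability, so I need a stable parent first. I will have it resynthesized with the same protein sequence but the greatest practical nucleotide difference from the native gene, breaking codon ties away from the failed commercial version. The supplier's optimizer must stay off. This remedy rests on few genes, so I will regrow and fully sequence the parent before starting mutagenesis, then check each variant likewise.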